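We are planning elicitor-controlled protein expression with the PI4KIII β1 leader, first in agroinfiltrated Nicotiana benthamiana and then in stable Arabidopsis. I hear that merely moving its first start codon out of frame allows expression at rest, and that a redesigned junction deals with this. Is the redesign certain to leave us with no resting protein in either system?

No, although it gives tight, inducible control in stable Arabidopsis. The frameshift alone does leak in infiltrated N. benthamiana. Keeping the leader intact and adding both a strong Kozak context at the first start and 15 spacer nucleotides between the starts eliminates visible resting GFP. The cell-death protein HIR1 nevertheless stays detectable in those leaves, perhaps through Agrobacterium provoking defense, perhaps through a species difference. Stable Arabidopsis carries that same cassette without lesions or reduced seed weight. Adopt all three changes, and assess your own protein in mock-treated and elicited stable lines.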